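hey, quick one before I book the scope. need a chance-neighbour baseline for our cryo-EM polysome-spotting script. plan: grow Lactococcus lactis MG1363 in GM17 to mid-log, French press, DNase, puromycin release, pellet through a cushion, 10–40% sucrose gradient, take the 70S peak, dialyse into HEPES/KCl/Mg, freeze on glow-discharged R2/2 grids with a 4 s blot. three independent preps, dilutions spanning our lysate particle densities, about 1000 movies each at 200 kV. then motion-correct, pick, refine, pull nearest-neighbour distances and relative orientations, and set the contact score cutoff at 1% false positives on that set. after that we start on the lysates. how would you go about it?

Your baseline only works if the ribosomes have no reason to sit together when they freeze. Surviving polysomes seem a small risk after puromycin and a 70S cut. Crowding is covered by your dilution series, provided the match is in particles per imaged area. The air–water interface can align particles during blotting, but lysate ribosomes meet it too, which is a reason to keep an experimental baseline.

The harder problem is that L. lactis ribosomes can pair without mRNA. MG1363 carries the long hibernation-promoting factor YfiA, which joins 70S particles through their small subunits into 100S dimers. Mid-log growth should limit it, but does not guarantee its absence, and cells waiting in a dense pellet quickly run short of sugar. Puromycin treatment then helps create the vacant ribosomes that the factor binds.

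Taking the 70S peak removes dimers that survive the gradient, but not monomers carrying YfiA, including any from dimers that separated during the spin. Those then spend hours dialysing in magnesium buffer, where they could pair again. Your script would see close neighbours with a repeatable orientation and small subunits in contact, much like the polysomes you want. Because the cutoff depends on the top 1% of scores, even a few percent of dimers could set it, making you miss real polysomes. Three preps would share that bias, and dilution need not break up stable pairs.

I would keep the workflow with two changes. Make the baseline ribosomes from a yfiA deletion strain, and screen a small dataset from the final dialysed sample for recurring twofold-symmetric pairs before booking the full collection. I am unsure how many dimers your wild-type prep would contain, but fairly confident that even a small fraction would put this cutoff at risk.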